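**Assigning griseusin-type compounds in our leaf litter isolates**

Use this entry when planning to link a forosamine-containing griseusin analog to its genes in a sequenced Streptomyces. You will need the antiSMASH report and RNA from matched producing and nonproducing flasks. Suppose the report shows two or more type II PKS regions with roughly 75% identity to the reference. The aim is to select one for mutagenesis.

1. Retain every moderate match. In Streptomyces, the griseusin producer can score worse on all core genes, with a structural relative's cluster appearing only in a competitor's top hits.
2. Try tblastn with SpnO, SpnN, SpnQ, SpnR and SpnS to locate forosamine genes. If they adjoin only one minimal PKS, provisionally treat that region as making the entire compound, since it could supply both parts.
3. Compare each region's ketosynthase transcript between the flasks by RT-qPCR, because results vary by lab.
4. Send the region that alone rises with production for knockout and complementation.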